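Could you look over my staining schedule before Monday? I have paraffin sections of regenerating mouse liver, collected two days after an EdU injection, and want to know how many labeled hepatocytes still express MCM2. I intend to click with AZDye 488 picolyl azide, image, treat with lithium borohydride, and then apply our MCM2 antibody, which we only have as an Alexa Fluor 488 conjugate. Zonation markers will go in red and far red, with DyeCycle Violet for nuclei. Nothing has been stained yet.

Move MCM2 ahead of the click reaction. Your antibody's dye can be erased with borohydride, whereas clicked AZDye 488 remains strong through repeated treatments, despite the similar name. On your current schedule, EdU would shine through in the MCM2 image. Since both signals are nuclear, the result would look believable, and close to all labeled hepatocytes could score positive even if many had lost MCM2.

Reversing the order works because tissue that has already seen borohydride still clicks well. Here is the schedule I would use.

1. Dewax, retrieve and block as usual. Stain for MCM2 and DNA, and acquire the images.
2. Apply lithium borohydride at 1 mg/mL for 15 minutes, then wash.
3. Revisit the same fields with unchanged settings. Divide the background-subtracted intensity after bleaching by the background-subtracted intensity before it to find the fraction remaining. Also look with the settings you will use for EdU, and continue only once MCM2 has disappeared.
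4. Incubate for 30 minutes in PBS containing 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Resist adding extra azide, since 2–10 µM raises background. Wash and image EdU.
5. Keep all remaining markers out of green, and take a picture after each further bleach before you restain.
6. Register everything on DyeCycle Violet. It lasts through the cycles, as does EdU, so apply each only once.
7. Run an adjacent section without the MCM2 antibody, and do likewise for any later nuclear marker. The percentage of EdU-positive nuclei that still cross the marker cutoff estimates your false-positive rate.

You can then score each EdU-labeled hepatocyte against its MCM2 image from before the click.

The persistence is known only qualitatively, in mouse paraffin tissue, and its mechanism is unsettled. If you consider another azide or bleach, image a spare clicked section before and after treatment before relying on it.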